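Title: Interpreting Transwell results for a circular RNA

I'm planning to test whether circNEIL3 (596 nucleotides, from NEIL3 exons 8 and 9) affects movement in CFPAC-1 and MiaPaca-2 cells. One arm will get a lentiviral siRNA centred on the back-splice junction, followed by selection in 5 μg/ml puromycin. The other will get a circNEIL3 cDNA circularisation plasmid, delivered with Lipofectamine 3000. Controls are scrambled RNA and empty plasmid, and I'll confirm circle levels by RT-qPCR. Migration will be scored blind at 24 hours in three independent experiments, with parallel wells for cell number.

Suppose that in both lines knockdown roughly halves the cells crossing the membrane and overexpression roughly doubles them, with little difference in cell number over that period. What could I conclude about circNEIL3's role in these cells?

Growth is the first competing explanation. With doubling times of roughly 25 to 40 hours, cell number would rise about 1.5- to 2-fold during the assay. Even complete arrest would barely halve the count, while doubling it would require an implausible acceleration. The parallel wells show neither, so growth cannot account for the result.

Timing could matter if either manipulation faded. The integrated knockdown construct is expressed continuously, and selection lasting several days should allow existing circles, with half-lives of roughly a day or two, to decline. Plasmid expression usually remains strong for two to three days, long enough for a 24-hour assay. Incomplete transfection would dilute the effect: if only half the cells took up plasmid, those cells would need to cross about three times as often to double the total.

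Specificity is the remaining concern. A junction-centred siRNA matches only about ten consecutive bases at either linear exon end, generally too few for efficient cleavage of NEIL3 mRNA. Seed-mediated effects and linear plasmid by-products are possible, but two unrelated artefacts would have to produce opposite, roughly twofold changes in both lines. That is much less likely than one effect of the circle.

Provided RT-qPCR confirms the intended changes, the results would support the conclusion that circNEIL3 promotes Transwell migration in CFPAC-1 and MiaPaca-2 cells, independently of cell number. Measuring linear NEIL3 in the same RNA would strengthen that attribution. The mechanism, matrix invasion and metastasis would remain untested.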